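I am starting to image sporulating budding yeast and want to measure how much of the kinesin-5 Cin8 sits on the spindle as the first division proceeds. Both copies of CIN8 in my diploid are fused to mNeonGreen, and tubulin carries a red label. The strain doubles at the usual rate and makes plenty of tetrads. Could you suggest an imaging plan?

Compare meiosis I in your strain with a diploid carrying untagged Cin8 and the same tubulin label before you measure any intensities. In fission yeast, motor fusions can support normal growth and sporulation yet act as partial mutants in meiosis I, because abnormal spindles often finish dividing. That sensitivity is not established for budding yeast, so test it directly.

1. Decide what weakened Cin8 would look like, such as delayed pole separation or spindle collapse, and score those events.
2. Film both diploids in rich-medium mitosis and meiosis I, taking stacks every minute through spindle breakdown. Add mitoses in the closest medium to your sporulation conditions that permits them, to help separate nutrition from division type.
3. Compare duration, length, elongation speed and defect frequency separately for assembly, metaphase and anaphase. Twenty cells reveal large shifts, although twenty clean cells still allow a defect rate near 15%.
4. Measure background-subtracted Cin8 signal relative to tubulin only in phases that match the control.

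For any phase that differs, confirm your conclusions with another fusion.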